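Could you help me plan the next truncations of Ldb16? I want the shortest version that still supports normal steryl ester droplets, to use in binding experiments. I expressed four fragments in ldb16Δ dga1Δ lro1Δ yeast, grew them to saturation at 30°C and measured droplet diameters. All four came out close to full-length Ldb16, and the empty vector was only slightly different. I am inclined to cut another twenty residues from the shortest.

Your empty vector nearly matches full-length Ldb16, so a dead fragment would also appear to rescue. At 30°C, this background has too few, small droplets to expose seipin complex defects clearly.

Before cutting further, grow all fragments and both controls at 37°C for 24 hours in inositol-free selective medium with 2% glucose, and confirm that they stay viable. Steryl esters and droplets become more abundant, and empty-vector cells should develop both tiny and supersized droplets. Once the controls separate clearly, continue from the shortest fragment that restores the full-length size distribution.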